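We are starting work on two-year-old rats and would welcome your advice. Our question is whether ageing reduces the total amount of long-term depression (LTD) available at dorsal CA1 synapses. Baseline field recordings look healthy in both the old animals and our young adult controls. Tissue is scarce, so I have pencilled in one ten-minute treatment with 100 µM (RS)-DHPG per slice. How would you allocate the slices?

Put most of them at 1 mM, and reserve some from each age for 3 mM. In young adults, 100 µM yields roughly half the available depression, so an age difference there could merely reflect drug sensitivity. Measure LTD at a fixed washout time, and compare ceilings only if both high concentrations agree within each age. That check matters because the supporting evidence is sparse and confined to young adults. Verify stable fibre volleys and prevention by mGlu1 plus mGlu5 antagonists. Use any spare slices at 10–300 µM to estimate sensitivity.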